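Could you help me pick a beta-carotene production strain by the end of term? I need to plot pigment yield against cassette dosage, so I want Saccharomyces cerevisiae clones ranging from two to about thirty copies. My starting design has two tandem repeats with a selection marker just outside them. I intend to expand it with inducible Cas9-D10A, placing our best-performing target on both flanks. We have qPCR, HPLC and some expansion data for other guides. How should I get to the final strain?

Expansion rates from separate nicks do not add predictably. Two strong nicks can fall short of their sum or fail entirely, while a feeble nick can greatly boost a strong one. Your present design could leave every clone near two copies, giving you no dosage range to plot.

1. Rank your guides using the single-nick expansion data. Fill gaps with a plasmid reporter that turns fluorescent after nick-induced recombination, since prediction scores are a poor substitute.
2. Keep your best target on one flank. Replace the other with a different target having around a third to half of its activity, and express both guides. Build a version with a weak partner too. Include a replication origin in the repeat to improve expansion.
3. Recheck each guide singly in these exact constructs. Your marker may push one target away from the array and weaken it, although it could still be a good partner. Run the pairs and a guide-free control alongside.
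4. Induce three or more replicates for roughly three days, then obtain mean copies by qPCR. Sum log2(final density / initial density) across passages to get generations, and calculate rate = (final copies − initial copies) / generations.
5. Calculate synergy = pair rate / summed solo rates, and test the interaction with two-way ANOVA and a multiple-comparison correction. Advance the pair with the greatest absolute rate, because near-zero solo rates exaggerate synergy. Should expansion stall, try a weaker guide on one side.
6. Isolate clones at several induction times, measure their individual copy numbers, and verify tandem arrays with long reads.
7. Plot HPLC yield against dosage and choose by yield. The best producer may have an intermediate count, in which case a single nick might suffice for rebuilding it.

This advice rests on a small number of guide pairs, and context matters greatly, so let your measured rates overrule the suggested starting ratio.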